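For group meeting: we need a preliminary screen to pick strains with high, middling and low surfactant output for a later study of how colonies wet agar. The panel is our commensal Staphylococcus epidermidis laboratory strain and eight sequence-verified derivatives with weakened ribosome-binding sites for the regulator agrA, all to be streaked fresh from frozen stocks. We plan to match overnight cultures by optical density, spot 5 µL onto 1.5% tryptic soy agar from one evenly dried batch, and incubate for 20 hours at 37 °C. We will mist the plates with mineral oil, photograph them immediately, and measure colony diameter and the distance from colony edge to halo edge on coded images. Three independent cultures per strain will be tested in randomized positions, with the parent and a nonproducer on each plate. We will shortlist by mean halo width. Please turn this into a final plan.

We only need broad output classes, so the question is whether anything could seriously scramble the ranking. The surfactant peptides that make the halo can also help a colony spread, moving the edge from which we measure. That would worry us on soft, wet agar, but spreading should be slight on evenly dried 1.5% plates, and we are already recording diameter, which would expose it or a gross growth defect.

Each spot also delivers spent medium containing surfactant and the agr signalling peptide. Should we wash the cells? The material in 5 µL is probably minor beside what a dense colony makes in 20 hours, and it comes from the same strain, so it is unlikely to reverse the order. Signal diffusing from the parent could nudge a weak neighbour, but each colony's own supply should dominate, and randomized positions keep any such effect from consistently favouring one strain.

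Then there is the oil. Changing agrA affects lipases and proteases as well as surfactants, and a triglyceride oil could be digested into surface-active products. Mineral oil has no ester bonds, though, and immediate photography leaves little time for other changes. The medium could itself alter droplet shape, but a single batch and a nonproducer on every plate give us that background.

Because agr feeds back on itself, weakened ribosome-binding sites might give mostly on and off strains, with few in between. We can't predict that confidently, but the screen will reveal it, and three independent cultures will show whether a middling mean hides inconsistent behaviour. Halo width need not be proportional to output to sort the strains usefully.

We will run the plan as written, ranking by mean halo width on the coded images and taking high, middling and low producers forward to the wetting study.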